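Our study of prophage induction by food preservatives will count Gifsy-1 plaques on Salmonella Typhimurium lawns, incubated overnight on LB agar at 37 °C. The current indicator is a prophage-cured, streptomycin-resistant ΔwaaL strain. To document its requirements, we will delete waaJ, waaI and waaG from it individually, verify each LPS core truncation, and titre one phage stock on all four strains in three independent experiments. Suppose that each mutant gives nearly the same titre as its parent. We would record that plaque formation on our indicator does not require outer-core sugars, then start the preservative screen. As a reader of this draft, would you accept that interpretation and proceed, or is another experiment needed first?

The measurement is plaques per volume of one stock on four lawns, and the claim is about forming plaques on those lawns. That is a short step, so I need to see whether equal titres could arise while outer-core sugars were still required.

Could each mutant retain the sugar that matters? The parent lacks attached O antigen but keeps its core. Losing waaJ, waaI and waaG cuts that core progressively shorter, and without WaaG the first outer-core glucose is never added. These are nested truncations, so the deepest leaves no outer-core sugar to cover for another. Since the LPS structures will be verified, I am not relying on genotype alone.

Could the plaques come from something else? The indicator is prophage-cured, which removes resident phage as a likely source. Rare host-range variants in the stock would give a titre orders of magnitude lower, rather than one matching the parent in three experiments. Deep truncation can disturb outer-membrane proteins and lawn growth, which would complicate a fall in titre, but there is no fall to explain.

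A count does pool fast and slow infections, so adsorption could be poorer and still yield a plaque overnight. The phage might also be able to use either the core or a protein to enter. Both possibilities would matter if the draft named a receptor or said that LPS plays no part. It says only that the sugars are not required on this indicator, which stays true in both cases. The screen will use the parent strain anyway, so it does not depend on settling the entry route.

I would accept the interpretation and start the preservative screen without another experiment. Given verified truncations and matching titres, I am confident that Gifsy-1 plaque formation on this indicator does not require outer-core sugars under the stated plating conditions.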